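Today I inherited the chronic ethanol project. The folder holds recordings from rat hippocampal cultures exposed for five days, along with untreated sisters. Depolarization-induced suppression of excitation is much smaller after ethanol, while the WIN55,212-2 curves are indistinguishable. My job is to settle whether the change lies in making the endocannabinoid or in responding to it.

I am tempted to cross off the receptor, but what has WIN really shown? A highly efficacious agonist can probably get by on a fraction of the receptors, so its curve could hold steady while the natural signal fails.

I need to supply that signal myself. I will run 2-AG from 0.1 to 10 µM, widening the range until both groups plateau. I also need a partial agonist that depends on most of the receptors, so I will run THC from 0.01 to 1 µM. Stimulation stays at 0.1 Hz to preserve THC's effect. I will fit logistic curves to 100 × (1 − drug amplitude/baseline amplitude) and compare midpoints and plateaus.

Deficits with both drugs would mean reduced CB1 function, and I would then retry submaximal 2-AG with 1 µM JZL184 to address degradation. Normal responses throughout would send me toward supply.

Not every lab finds that WIN hides such losses, so I will check by including it in the same batches.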